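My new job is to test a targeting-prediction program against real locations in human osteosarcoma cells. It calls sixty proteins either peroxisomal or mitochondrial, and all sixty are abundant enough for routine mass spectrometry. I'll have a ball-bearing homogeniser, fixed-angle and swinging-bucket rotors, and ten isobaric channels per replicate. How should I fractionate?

Detection would normally be the first concern, but these proteins are plentiful.

Really this is a two-way discrimination, so I need a property in which the two classes differ. Sorting ever more finely on something they share gains me little.

By habit I'd sort on density, with 8–18% iodixanol. In these cells that can leave peroxisomes beside mitochondria, and I'd end up counting my own misassignments as the program's mistakes.

A long series of pelleting spins can distinguish the pair better, probably because their diameters differ. Impure pellets are fine if the distributions are reproducible. So I'll lyse gently in isotonic sucrose without detergent, clear at 200 × g, and fill the channels with nine pellets, ending near 120,000 × g, plus the supernatant.

Since other labs get varying results, I'll first check cross-validated classification of established markers, excluding my sixty. Lysosomes may shadow mitochondria and endoplasmic reticulum may shadow peroxisomes, so their markers go into that pilot too.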